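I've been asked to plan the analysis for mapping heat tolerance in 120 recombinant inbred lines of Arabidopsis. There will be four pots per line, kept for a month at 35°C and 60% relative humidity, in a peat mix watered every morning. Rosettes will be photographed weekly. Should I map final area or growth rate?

Either trait assumes that the treatment imposes one stress. But heating air at an everyday relative humidity also makes it far more drying, because its capacity for vapor rises so sharply. When two stresses arrive together, a score can reflect whichever limits first.

Our seedlings would face a vapor pressure deficit of about 2.2 kPa, twice that of a 22°C room at the same percentage. Their roots probably couldn't keep pace, morning watering or not. I'd expect many lines to bunch near zero growth, understating their tolerance, and any locus I found might concern water supply. Neither choice of trait would repair that.

I'll therefore ask for at least 80% humidity throughout, which is what potted Arabidopsis needs for weeks above about 32°C. With it, vegetative growth is possible up to about 36°C. Since that minimum is only a practical guide, I'll first grow both parents that way, logging at rosette height with the heat on. If they keep adding leaves, I'll map growth rate from the weekly images, and report the humidity beside the temperature.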